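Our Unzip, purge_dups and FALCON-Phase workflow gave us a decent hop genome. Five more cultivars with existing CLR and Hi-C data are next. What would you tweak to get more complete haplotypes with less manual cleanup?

I'd keep the workflow and focus on preventing sequence loss between stages. Pilot these changes on the finished genome.

1. Run Merqury after Unzip, purging and phasing, ideally with 40× Illumina per cultivar. Investigate combined completeness drops above about one point.
2. Check purge_dups cutoffs against each depth histogram, and merge purged allelic sequence into the haplotigs with compatible names.
3. Compare haplotig lengths before and after mincing, since FALCON-Phase can drop unaligned, haplotype-specific ends. If losses are substantial, edit the placement script to report each placed haplotig from zero to its full length, and spot-check the retained ends' positions with long reads. Automatically save unplaced haplotigs as alternate contigs.
4. Scaffold with YaHS, then phase again across scaffolds to reduce switches.

Check ploidy first, since some cultivars are triploid and this workflow assumes two haplotypes. If you can afford new data, 20× HiFi per haplotype with hifiasm and your existing Hi-C would save the most cleanup.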